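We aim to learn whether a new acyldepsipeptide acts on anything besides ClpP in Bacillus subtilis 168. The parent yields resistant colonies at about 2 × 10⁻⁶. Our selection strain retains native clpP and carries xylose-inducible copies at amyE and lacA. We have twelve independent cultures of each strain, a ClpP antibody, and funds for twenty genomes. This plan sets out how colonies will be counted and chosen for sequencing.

**Expected yield.** We will assume the parental frequency, so 2 × 10⁷ cells should give about 40 colonies per pilot plate. Cubing the frequency would ignore that assembly-defective subunits from one copy can lock wild-type ClpP into inactive rings.

**Dosage.** We will immunoblot both strains under all four combinations of xylose and drug. Locus shares will be estimated from treated samples, because drug induction can lift native output far above both inserts combined.

**Classification.** We will measure minimal inhibitory concentrations across a broad range, using 10⁴ cells per well. Highly resistant isolates will be provisionally assigned to the strongest locus, and intermediate isolates to weaker loci.

**Sequencing.** All three genes and promoters will be read separately in each class. Only isolates intact throughout qualify for genome sequencing, and there may be none.

**Dominance.** We will assay wild-type protein with one to four equivalents of mutant or unrelated protein.

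**Decision.** Prior evidence is limited, so the pilot governs. An unchanged frequency will prompt redesign before any larger selection.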